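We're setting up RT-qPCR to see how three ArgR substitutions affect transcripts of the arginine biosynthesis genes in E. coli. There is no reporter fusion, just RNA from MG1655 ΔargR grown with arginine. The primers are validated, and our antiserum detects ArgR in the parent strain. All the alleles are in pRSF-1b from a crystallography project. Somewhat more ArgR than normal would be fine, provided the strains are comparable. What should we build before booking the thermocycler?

You may not need to build anything. Although MG1655 makes no T7 polymerase, high-copy T7lac plasmids like yours can provide modest expression that follows the IPTG dose. Reading out RNA does not change that, and going straight to cloning would skip a quick test that might save a week.

Introduce the present plasmids into the deletion strain and try 0, 3, 5, 10, 15, 100 and 1000 µM IPTG in your assay medium. At OD600 0.6, blot every allele alongside the parent and correct for total protein. There is too little precedent to borrow doses, so use those bands to find a concentration for each allele that gives matching ArgR levels. Leave unmatched alleles out of direct comparisons.

Extract RNA at those concentrations and the same density. Include empty vector at each concentration, both to detect IPTG effects on your target and reference transcripts and because uninduced plasmids may already repress.

Reclone behind a host promoter if ArgR is invisible or fails to rise. A later need for full shutoff, or native levels or lower, would require tight low-copy or chromosomal expression.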